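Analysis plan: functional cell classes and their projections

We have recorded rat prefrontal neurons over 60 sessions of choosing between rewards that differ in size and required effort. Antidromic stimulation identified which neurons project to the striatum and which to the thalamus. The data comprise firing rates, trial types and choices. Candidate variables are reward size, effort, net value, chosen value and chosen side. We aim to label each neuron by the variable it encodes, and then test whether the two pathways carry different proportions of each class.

We will decide the number of variables separately from their identity. Simply maximising agreement between clusters and variables tends to undercount, because correlated variables have nearby clusters, session differences broaden them, and chance correction penalises additions. Neurons encoding an omitted variable would receive the wrong label, which could hide a difference between pathways.

1. We will average task-related responses by trial type, pooling only sessions with identical trial types and similar relative values. We will split bimodal groups and remove outliers.

2. We will centre responses and candidates, scale them to unit length, and inspect candidate dot products for pairs liable to merge. Mirrored responses will be added to allow either sign.

3. We will compare clustering with category-free simulations. If clusters are absent, we will not assign classes.

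4. Spherical k-means at odd and even cluster counts will give partitions U. We exclude two-cluster solutions, which may only reflect mirroring. For each candidate subset, assignment to the nearest signed variable by cosine similarity will give V.

5. We will calculate adjusted mutual information, AMI = (MI − E[MI]) / (max(H(U), H(V)) − E[MI]), where MI is mutual information, E[MI] its chance expectation and H entropy. Scores will be averaged across pools, weighted by size.

6. We will inspect the full grid, jackknife it, and report the best subset at each size and the variables that recur across pools.

7. Regression will set the count, with variables added while each explains at least another 5% of responses. The best AMI subset of that size will supply the labels, even if a smaller subset scores higher.

8. The peak might recover only about half the variables, but evidence for that figure is thin. We will measure recovery in simulations with our own correlations, noise and session variability.

9. We will compare class proportions between pathways, counting each neuron once, and show how the conclusion changes at neighbouring subset sizes.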